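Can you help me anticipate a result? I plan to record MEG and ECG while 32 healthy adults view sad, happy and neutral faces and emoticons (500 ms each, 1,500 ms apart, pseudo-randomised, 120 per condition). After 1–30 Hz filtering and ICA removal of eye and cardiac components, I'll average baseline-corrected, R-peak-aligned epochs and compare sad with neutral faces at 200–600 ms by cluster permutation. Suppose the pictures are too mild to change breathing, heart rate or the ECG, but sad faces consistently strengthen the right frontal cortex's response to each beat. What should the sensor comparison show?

Averaging MEG on the R peak preserves whatever is consistently timed to the heartbeat. That includes the cortical response to each beat and any of the heart's own magnetic field left after ICA. Subtracting neutral from sad then removes what the conditions share and leaves what differs.

The residual cardiac field deserves a thought because your 200–600 ms window includes the T wave, and ICA rarely removes it completely. To create a condition difference, however, the field would have to differ between sad and neutral trials, through a change in the heart's electrical activity, timing or position. You have supposed that the ECG, heart rate and breathing are unchanged, and the conditions are intermixed and cleaned in the same way. The residue should therefore cancel, apart from a little noise, while the stronger cortical response survives the subtraction.

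With roughly 120 trials per condition and 32 people compared with themselves, a consistent effect of moderate size should be detectable. Cluster permutation suits it well, since one cortical source affects neighbouring sensors over successive time points.

You should therefore expect a sad-versus-neutral cluster over right frontal or frontotemporal sensors, in the part of the 200–600 ms window when the response is enhanced, with no matching ECG difference. On magnetometers or axial gradiometers, the difference may form positive and negative lobes on either side of the source, and perhaps only one will reach significance. A stronger response can thus appear as a more negative field. On combined planar gradiometers, it should peak roughly above the active cortex. The cluster will give the approximate location and timing of the effect, although its edges will not mark exact boundaries.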